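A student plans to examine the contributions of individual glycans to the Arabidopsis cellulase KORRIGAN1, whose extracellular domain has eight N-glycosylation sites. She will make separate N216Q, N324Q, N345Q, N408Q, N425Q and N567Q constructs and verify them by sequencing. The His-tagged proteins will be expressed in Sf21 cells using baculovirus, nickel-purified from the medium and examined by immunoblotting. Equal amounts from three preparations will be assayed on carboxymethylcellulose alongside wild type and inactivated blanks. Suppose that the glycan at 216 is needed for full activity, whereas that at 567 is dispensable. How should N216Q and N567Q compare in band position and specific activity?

N-glycans are attached in the endoplasmic reticulum to asparagine in the sequence Asn-X-Ser/Thr. Changing that asparagine to glutamine abolishes attachment while keeping a very similar side chain. Sf21 cells mostly trim their glycans to small, mannose-containing structures, so each occupied site contributes roughly 1–2 kDa, and losing one makes the protein run slightly faster on an SDS gel.

Could one mutation also prevent glycosylation elsewhere, so that an activity change really reflected several missing glycans? That would require the sites to depend on one another, as can happen when they overlap or lie very close together. The transferase, however, recognises each site locally, largely before the chain has folded. Position 216 is over a hundred residues from the nearest other site being tested, as is 567, and neither substitution alters another site's recognition sequence. Each mutant can reasonably be expected to lose just its own glycan, and loss of several would show as a larger shift on the planned blot.

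Both N216Q and N567Q should therefore run slightly below wild type and at about the same position as each other. The shift may be subtle, and both will remain well above the fully deglycosylated protein because seven sites are still available.

Their specific activities should differ. N216Q should release clearly fewer reducing ends per microgram per hour than wild type across the three preparations, although the size of the fall cannot be predicted from the information given. N567Q should match wild type within experimental scatter. Since equal amounts of protein are assayed, any difference in secretion yield does not enter this comparison. The similar band shifts show that each protein has lost a glycan, while the different activities show that the one at 216 is the one that matters for function.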